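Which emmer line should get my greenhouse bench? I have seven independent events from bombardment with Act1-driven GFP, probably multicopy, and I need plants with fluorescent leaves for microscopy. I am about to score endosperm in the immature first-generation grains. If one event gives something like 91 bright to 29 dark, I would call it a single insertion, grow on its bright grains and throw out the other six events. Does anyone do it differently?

Counts like that arise when a selfed plant passes one expressing locus to half its eggs and half its pollen, so that three quarters of the grains receive it. Endosperm and embryo normally inherit the same inserts, but they are separate tissues, and your count records expression in just one.

In first-generation emmer material like yours, most grains fluoresce in both, yet bright grains can give dark seedlings. An occasional event gives no fluorescent seedlings at all, and even a 3:1 event can segregate differently in embryos. Nobody knows why. The transgene might be silent in one tissue, or a weak signal might be overlooked in seedlings. The pattern is known from the cultivar Runo, and there is no fixed correction to apply to your counts.

Here is what I would do.

1. Hold on to all seven events for now.
2. From each, take about 30 grains with bright endosperm and some with dark endosperm, and add wild-type controls. The dark grains can reveal the less common reverse mismatch.
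3. Germinate them in labelled groups. One workable way is to isolate embryos 20–25 days after anthesis and grow them in sterile culture.
4. Score the seedlings against wild type, event by event. If all 30 fluoresce, the failure rate is below about 10% at 95% confidence.
5. If you need to explain dark seedlings, use PCR and RT-PCR to distinguish absent, silent and weakly expressed transgenes.
6. Run a Southern blot before claiming a single insertion, since 3:1 events often carry several.

The germination takes about a week and can save you a generation. Give the bench to events whose tested bright grains all yield fluorescent seedlings, and sort those on endosperm with spot checks. If an event gives a few dark seedlings, select its seedlings directly. If it gives mostly dark ones, drop it.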